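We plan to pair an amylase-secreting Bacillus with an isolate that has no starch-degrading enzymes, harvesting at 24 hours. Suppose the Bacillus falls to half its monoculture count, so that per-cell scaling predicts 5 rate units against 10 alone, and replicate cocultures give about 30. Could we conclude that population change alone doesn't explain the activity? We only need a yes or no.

You are scaling output down with abundance, which can create a false surplus. If enzyme accumulation has levelled off, a diminished population makes nearly as much as before, and so beats the prediction without any help from its partner.

That explanation has a limit, however. Whether activity is proportional to density or saturates, fewer cells make no more than the full population did. Your expectation therefore lies between 5 and 10 units, and the partner supplies no amylase. A reading of 9 would be ambiguous, but 30 is triple the highest value allowed. Knowing the curve would change the estimated size of the excess, which you aren't asking about.

So yes. Run the comparison as planned and, given that result, report more activity than the change in numbers explains.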